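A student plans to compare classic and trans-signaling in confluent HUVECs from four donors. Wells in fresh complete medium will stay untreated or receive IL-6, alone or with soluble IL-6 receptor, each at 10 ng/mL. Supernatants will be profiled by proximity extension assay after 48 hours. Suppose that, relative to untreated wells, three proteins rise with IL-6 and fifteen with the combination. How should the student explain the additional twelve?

If the explanation turned out to be wrong despite clean untreated wells, the first place I would look is the soluble receptor, since it is never added alone. It has no established signaling activity of its own, but HUVECs make IL-6 that it could capture. Their contribution over 48 hours is roughly tenths of a nanogram to a few nanograms per milliliter, so the added 10 ng/mL should dominate, especially early on. More importantly, a response to receptor plus cell-made IL-6 is still trans-signaling. To overturn the explanation, the receptor would need a separate activity, such as endotoxin contamination, which is unlikely to matter with a low-endotoxin preparation at this dose.

The assay also cannot tell added protein from secreted protein. If IL-6 or its receptor is on the panel, it will rise simply because it was pipetted in. That could account for one of the three and one of the twelve, so check the names, but it cannot explain the overall pattern.

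The remaining risk is reading a longer list as a different signaling program. HUVECs have plenty of gp130 but little membrane IL-6 receptor, so IL-6 alone gives a weak signal. Soluble receptor recruits more gp130, and proteins that barely moved before can then cross the detection or significance threshold. That could plausibly account for many of the twelve, although trans-signaling would still be the cause.

The student should explain the additional proteins as responses to IL-6 trans-signaling, which activates these receptor-poor cells more effectively than classic signaling does. I would exclude any added reagents from the count and support the claim by comparing the combination directly with IL-6 alone within donors. The proteins should not be called unique to trans-signaling, and at 48 hours some may be secondary responses. A receptor-only well is needed only to establish how much depends on the added IL-6.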